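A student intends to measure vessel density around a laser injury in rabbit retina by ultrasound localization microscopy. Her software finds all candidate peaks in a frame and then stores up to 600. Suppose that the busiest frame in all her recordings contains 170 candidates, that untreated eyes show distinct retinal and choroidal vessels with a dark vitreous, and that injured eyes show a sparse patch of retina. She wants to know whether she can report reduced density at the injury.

A detection cap changes a reconstruction only when a frame offers more candidates than the cap allows. In every other frame, it discards nothing.

Question 1. When should a sparse or missing layer make you suspect the cap?

Suspect it when the pipeline's own count might reach the limit and the only reassurance is an estimate of how many bubbles ought to be present. In two-dimensional rabbit eye imaging, PALA capped at 200 can show no retinal vessels even though the expected count is lower. In that situation, you reprocess the same data with only the cap removed, log the detections per frame, and look for coherent vessels above the vitreous background. If they emerge, you fix the processing before measuring.

Question 2. Could the cap have produced this student's sparse patch?

It could not. Her maximum of 170 comes from her own software, is counted before the limit applies, and covers every frame. It includes whatever the software detects, whether bubbles, clutter or noise. Since no frame reaches 600, an uncapped run would return exactly the same detections. Her untreated eyes also show that the pipeline resolves the retina with low background, so she has no need to replace it.

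Question 3. How should she complete the analysis?

She should proceed in the ordinary way, since low density can be biological in injured rabbit retina. First, she confirms that the imaging plane crosses the lesion and that bubble dose, recording length and processing match between eyes. Next, she outlines the injured area and a corresponding area in each untreated eye. She then divides the area occupied by vessels by the total area of each outline and compares the values across animals. Finally, she records the limit and the maximum count in her methods. She keeps the cap at 600 and reports the reduction she measures.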